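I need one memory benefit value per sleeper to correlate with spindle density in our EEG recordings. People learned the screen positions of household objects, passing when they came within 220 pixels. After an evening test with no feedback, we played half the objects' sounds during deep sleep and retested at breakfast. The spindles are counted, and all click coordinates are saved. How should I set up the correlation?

The correlation depends on what your benefit value captures. Such loose training leaves people with their own offset positions, which cues presumably preserve. Target error can miss that preservation even with baseline regressed out, because sideways movement barely changes it.

Measure the distance between each object's evening and breakfast clicks. With conditions pooled, check that this averages less than breakfast target error for most sleepers, and fall back on target error otherwise. Define benefit as the uncued mean minus the cued mean, then correlate it with spindle density. Greater sensitivity is not assured, so report the accuracy-based correlation alongside it.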